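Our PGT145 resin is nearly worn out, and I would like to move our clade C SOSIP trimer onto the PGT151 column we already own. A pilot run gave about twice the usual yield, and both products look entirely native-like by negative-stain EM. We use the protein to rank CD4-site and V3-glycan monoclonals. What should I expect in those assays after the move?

Most people would recheck only the apex and interface, where the two column antibodies bind. That misses changes elsewhere, because each column retains its own population of whole trimers, with different glycans at distant sites. EM cannot distinguish these populations.

Provisionally expect CD4-site and V3-glycan binding to rise. Your lower PGT145 yield hints that the old material is the more skewed. Evidence for this direction is limited to one genotype, so confirm it.

Divide one supernatant among PGT145, PGT151 and 2G12 as a less selective reference, then run identical size exclusion. Use fresh resin so that wear cannot explain the yields. Capture equal amounts for SPR and titrate Fabs against all major clusters, including VRC01 and PGT121. Do not use either as a loading control.

Calculate Fabs per trimer as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass), and examine off-rates separately. Follow up differences with site-specific glycan mass spectrometry. Then pick the column that preserves your two epitopes and rank all the monoclonals on its product.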